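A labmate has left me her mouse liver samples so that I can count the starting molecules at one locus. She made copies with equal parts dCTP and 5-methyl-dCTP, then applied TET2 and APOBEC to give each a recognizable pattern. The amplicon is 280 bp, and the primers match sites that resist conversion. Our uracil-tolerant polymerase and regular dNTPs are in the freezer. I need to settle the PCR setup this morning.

DNA marked through TET2 and APOBEC becomes AT-rich, and at around 10 kb it can fail to amplify unless 5-methyl-dCTP is also supplied in the PCR. My amplicon is only 280 bp, however, and no such need has been shown for short products. The patterns are already fixed, and plain dCTP will copy them faithfully. I will use the uracil-tolerant enzyme with 200 µM of each regular dNTP, keep the cycle number low, and confirm the band. Then I can sequence it and count the distinct patterns.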